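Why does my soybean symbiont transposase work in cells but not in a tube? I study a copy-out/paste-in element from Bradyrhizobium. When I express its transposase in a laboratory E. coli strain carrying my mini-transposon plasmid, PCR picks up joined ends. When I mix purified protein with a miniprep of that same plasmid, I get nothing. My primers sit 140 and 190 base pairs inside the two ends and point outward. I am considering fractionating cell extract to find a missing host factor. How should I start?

Best answer: Hold off on the extract and do a restriction digest. Your purified protein has so far seen mainly supercoiled donor, and an active transposase can fail to make detectable junctions on that form while joining the ends of the same plasmid once it is linear. Activity in cells does not tell you which form works with naked DNA.

Pick an enzyme that cuts once in the vector, away from the transposon ends and their flanks. Digest and clean up the DNA first, and only then add transposase. The order matters most, since digesting a finished reaction does nothing for joining that never took place.

Set up linear donor as the lead condition, with equal uncut donor next to it. You also need a linear construct missing one end and a tube with catalytically dead protein or none. Try about 0.25 micromolar transposase and collect several time points. Piling in protein risks aggregation, and adjustments to metals or temperature can wait.

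Once the reactions are stopped, digest the uncut one so both enter PCR in linear form. Your primers should give 140 + 190 = 330 base pairs plus a spacer of a few base pairs. Stick with PCR, because the product may be too scarce to see directly.

Clone that band and read a few dozen inserts, allowing for many that are not junctions. A real spacer matches the flank of the end that was attacked, and you may find both kinds.

Still nothing? Give the protein precleaved end oligonucleotides, long enough to include the whole subterminal binding site, and assay integration. Use supercoiled target there, since that step can have the reverse preference.

I cannot promise this will work, because the effect is documented only qualitatively, for one enzyme and construct. Quantitative PCR on supercoiled, relaxed circular and linear donor would show how much shape matters for yours, and whether relaxation alone is enough.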